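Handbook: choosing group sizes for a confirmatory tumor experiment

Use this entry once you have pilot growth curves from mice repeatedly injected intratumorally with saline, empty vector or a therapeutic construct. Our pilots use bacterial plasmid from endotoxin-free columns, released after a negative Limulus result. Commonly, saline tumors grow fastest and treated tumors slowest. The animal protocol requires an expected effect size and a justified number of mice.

1. Base the calculation on Triton X-114-extracted DNA. Limulus-negative preps can retain immune-activating impurities, inflating the benefit over saline or shrinking the margin over vector. Either distorts animal numbers.
2. Extract both constructs alike so purity is comparable. To DNA in endotoxin-free TE (0.8 mg/ml, with 0.3 M sodium acetate, pH 5.2), add 0.03 volumes of TE-equilibrated detergent. Mix, then incubate for 15 minutes on ice and ten at 37°C.
3. Centrifuge for two minutes at 400 × g without cooling, to keep the phases apart. Carry the top phase forward for three passes altogether. Precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol, and redissolve.
4. Rerun the pilot, adding unextracted vector from the same lot. The artifact's size is poorly established, and this shows whether an apparent CpG effect washes out.
5. Calculate mice per group as roughly 16 × (SD/difference)², for 80% power at two-sided 5% significance. Use log tumor volumes on a prespecified day, comparing extracted construct with extracted vector, because clean DNA can remain mildly stimulatory.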